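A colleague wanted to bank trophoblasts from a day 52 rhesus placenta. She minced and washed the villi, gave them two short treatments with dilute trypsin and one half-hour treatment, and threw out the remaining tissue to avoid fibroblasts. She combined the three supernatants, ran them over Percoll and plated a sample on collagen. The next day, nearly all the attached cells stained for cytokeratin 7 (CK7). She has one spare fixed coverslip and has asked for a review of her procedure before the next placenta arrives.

The most important change is to keep digesting, because the discarded tissue probably held most of the useful trophoblasts. With mild trypsin at this gestational age, the first three digests tend to give debris and a few cells that attach and freeze poorly. Later digests can give far more cells, with little stromal contamination after Percoll and plating.

Her stain cannot reveal the difference. About half of the cells in an early pool may carry vimentin as well as CK7, and their identity is unknown. She should stain the spare coverslip for both markers, then handle the next placenta as follows.

1. Digest the washed mince at 37 °C for 10 minutes in 0.1% trypsin, then for 10 minutes in 0.2%, both without agitation.
2. Digest for 30 minutes in 0.2% trypsin with agitation. Keep these three supernatants apart from the stock.
3. Repeat that 30-minute digestion five more times. After each, let the tissue settle, collect the supernatant and add serum to 10%.
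4. Pellet and combine digests 4–8, and filter them through gauze and nylon mesh.
5. Spin for 20 minutes on a 30%/65% Percoll step gradient and wash the interface cells. Plate them on collagen or freeze them in 10% DMSO.
6. Culture samples of the early and late pools, processed alike, for 24 hours. Stain CK7, vimentin and nuclei together, and count 100–200 cells per field.
7. Calculate purity as 100 × (CK7-positive cells − double-positive cells) / total nuclei, aiming for at least 90%.

This advice rests on one laboratory's experience, and the best dividing point is unknown. With a new trypsin lot or schedule, she should assess all eight digests separately for purity, yield, attachment and recovery after thawing. Her signal to stop is a falling yield or an observed rise in vimentin-only cells.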